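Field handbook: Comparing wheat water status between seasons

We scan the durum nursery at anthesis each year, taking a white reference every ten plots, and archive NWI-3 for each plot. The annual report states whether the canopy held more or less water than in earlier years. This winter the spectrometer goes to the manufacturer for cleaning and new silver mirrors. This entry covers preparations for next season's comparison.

1. Before shipping, scan wet and dry plots simultaneously with ours and a borrowed, stable spectrometer, matching geometry, panel and smoothing. New mirrors can shift 970 nm indices despite white referencing, and the old configuration will be gone.
2. Repeat afterward with that same unit, which links both configurations.
3. Convert each season to its scale by adding the mean difference (borrowed minus ours). Use Deming regression if differences trend, because a constant then fails.
4. Confirm agreement on unused plots, and report only seasonal changes exceeding the combined calibration and sampling uncertainty.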